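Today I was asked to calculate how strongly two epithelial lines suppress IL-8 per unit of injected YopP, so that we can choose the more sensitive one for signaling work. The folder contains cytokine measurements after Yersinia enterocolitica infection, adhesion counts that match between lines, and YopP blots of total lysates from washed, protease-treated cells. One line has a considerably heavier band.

My denominator worries me. Bacteria inside cells shelter YopP from protease, and equal adhesion doesn't mean equal entry. A line that engulfs several times more could look heavily injected and therefore falsely insensitive.

I need matched infections stained for bacteria before and after permeabilization in different colors, so I can count outside bacteria (both colors) and inside bacteria (second color only) per cell. If the band's fold difference follows the inside count, I won't use it as injected dose. If entry is comparable or negligible, I can reasonably proceed with the calculation.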